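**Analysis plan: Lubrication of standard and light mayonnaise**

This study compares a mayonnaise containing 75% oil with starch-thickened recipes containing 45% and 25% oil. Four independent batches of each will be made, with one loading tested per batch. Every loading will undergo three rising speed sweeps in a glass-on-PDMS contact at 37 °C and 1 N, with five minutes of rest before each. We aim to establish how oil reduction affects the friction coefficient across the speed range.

All sweeps, including the first, will be analyzed separately. For each recipe, speed and sweep number, we will calculate the mean and standard deviation across the four loadings. Recipes will be compared against log speed in one panel per sweep.

Successive sweeps are not replicates, because shear and warmth alter the mayonnaise. Friction can fall proportionally more in starch-thickened recipes, so excluding sweep 1 as running-in could nearly erase the effect of oil reduction, while pooling would weaken it. Sweep 1 will represent nearly intact mayonnaise, and later sweeps increasingly worked material.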